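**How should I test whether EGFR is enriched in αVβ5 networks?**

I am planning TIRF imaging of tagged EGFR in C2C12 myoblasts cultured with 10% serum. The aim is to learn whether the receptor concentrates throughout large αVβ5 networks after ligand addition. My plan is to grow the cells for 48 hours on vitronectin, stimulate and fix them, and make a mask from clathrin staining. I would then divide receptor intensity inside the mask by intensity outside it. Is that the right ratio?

Switch the coating to fibrillar collagen I, so that you have networks to measure at 48 hours. They arise in one to three days on it, but need around ten on vitronectin. Nobody should treat those times as firmly quantified, so compare both surfaces at 24, 48 and 72 hours.

Neutralize eight parts ice-cold rat-tail collagen (3–4 mg/mL) with one part 10× DMEM and one part 10× reconstitution buffer (final 26 mM bicarbonate, 20 mM HEPES, pH 7.4). Centrifuge at 9,000 g for 3 minutes at 4 °C. Coat cold coverslips very thinly, hold on ice for 5 minutes, and gel for 30 minutes at 37 °C under 5% CO₂. Seed before they can dry.

Next, build your mask from interconnected αV and stonin1 staining, having checked that it lacks paxillin. Networks are largely clathrin-free, so your current ratio would describe coated pits and plaques while counting any clathrin-free network as background.

Split the new mask into clathrin-positive and clathrin-negative parts. Divide the background-corrected mean EGFR intensity in each by that in membrane free of adhesions and clathrin. Enrichment only in the first part indicates recruitment to clathrin structures.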